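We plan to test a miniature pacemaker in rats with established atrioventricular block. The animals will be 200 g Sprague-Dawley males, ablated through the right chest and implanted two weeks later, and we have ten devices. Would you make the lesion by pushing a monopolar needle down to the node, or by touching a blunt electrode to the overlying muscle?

Think about how each electrode comes away afterwards. One that has been fired while embedded can be glued in by coagulated tissue, and it rips that tissue when removed.

In a beating heart, this can mean fatal bleeding within the hour, leaving you short of recipients however good the block looked. Other labs' experience is mixed, with needles serving some well.

I would choose the blunt electrode, as the block can last without any puncture. Make it about 0.8 mm wide and polish it well, because a 2 mm end usually brushes the aorta and causes a lethal bleed of its own. Settle it gently between the fat pad and aorta, deliver 20 W of coagulation current for 5 seconds, and watch the rat closely for two hours. Check survival in your first few animals, and confirm block with five-minute ECGs at one and two weeks before committing a device.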